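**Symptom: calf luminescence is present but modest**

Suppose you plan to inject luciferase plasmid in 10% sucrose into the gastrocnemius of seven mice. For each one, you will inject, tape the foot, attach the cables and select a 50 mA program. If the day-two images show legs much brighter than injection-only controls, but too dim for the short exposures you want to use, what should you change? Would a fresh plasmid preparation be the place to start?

**Cause:** This sequence leaves a gap between injection and pulsing. In mouse gastrocnemius at constant current, a gap of just one minute cuts expression roughly in half. Late pulses still beat injection alone by a wide margin, so those controls will not expose the loss, and fresh plasmid will not remove the gap.

**Background:** The sucrose bolus lowers conductance for only a short time, with full recovery by five minutes. The same current then generates a lower voltage, and the weaker field probably accounts for the dimmer signal. Raising the current adds charge and heating and may not recover expression, so reserve that attempt for delays you cannot remove.

**Correction:**

1. Tape the anesthetized mouse's foot and attach the cables first.
2. Program five 4 ms square pulses at 50 mA with a 120 V limit.
3. Fill the electrode needle with DNA at 2 µg/µL in 10% sucrose.
4. Insert until the first electrode is beneath the fascia, and inject 50 µL.
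5. Advance the remaining 2 mm and trigger the train without pausing.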